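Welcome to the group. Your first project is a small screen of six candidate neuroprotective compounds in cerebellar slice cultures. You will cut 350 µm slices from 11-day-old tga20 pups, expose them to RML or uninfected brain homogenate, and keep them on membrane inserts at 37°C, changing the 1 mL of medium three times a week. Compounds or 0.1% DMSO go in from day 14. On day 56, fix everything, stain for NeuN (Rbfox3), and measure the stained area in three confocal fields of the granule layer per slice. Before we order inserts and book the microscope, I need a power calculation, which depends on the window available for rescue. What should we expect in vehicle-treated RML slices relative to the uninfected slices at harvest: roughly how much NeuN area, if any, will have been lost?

The main reason to expect little loss would be that eight weeks is too short for prion disease to develop in a slice. That would be a serious concern with wild-type tissue, but tga20 mice overexpress PrP severalfold, which accelerates both replication and toxicity. RML is mouse-adapted, so there is no species barrier, and cerebellar granule neurons are susceptible. Several weeks of replication followed by degeneration from around the fifth or sixth week would put day 56 well into the period of neuronal loss.

The window could also close if the uninfected slices deteriorated. However, 350 µm slices from 11-day-old pups, kept on inserts and fed three times a week, are well suited to long culture. Some thinning and early cell death are expected, but both groups share these, along with exposure to homogenate. Protection by the vehicle is similarly unconvincing. DMSO can interfere with prion accumulation at high concentrations, but 0.1% is low, and infection has two weeks to establish before it is added.

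The readout might conceal real damage if neurons died without the stained area changing. NeuN strongly labels granule cells, which dominate this tissue, so extensive death should open gaps and narrow the layer. Its absence from Purkinje cells matters little here. The remaining risk is field selection, because choosing three fields by their NeuN signal could favor surviving patches and understate the loss. Fields should therefore be placed by a fixed anatomical rule, blind to treatment.

Substantial degeneration is the reasonable forecast, with vehicle-treated RML slices losing roughly 60% of their NeuN area relative to uninfected slices, and a plausible range of 40 to 80%. Confidence is high that the loss will be clear, but only moderate in its size, which is an estimate and depends on inoculum dose and thresholding. The power calculation should use the conservative end, a 40% loss, so that a compound giving half rescue would raise NeuN area from 60% to 80% of the uninfected value.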